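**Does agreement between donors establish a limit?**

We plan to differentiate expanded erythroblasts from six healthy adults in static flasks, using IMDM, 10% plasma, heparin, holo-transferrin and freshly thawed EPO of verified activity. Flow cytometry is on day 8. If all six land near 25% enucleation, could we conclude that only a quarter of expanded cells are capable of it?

**Best answer**

Most people would blame weak EPO, but yours is fresh and verified. Look instead at what never varies between your replicates. A limit imposed by shared surroundings recurs in every sample, so it can be highly reproducible and still pass for a property of the cells.

All six donors share IMDM, whose nutrients and salts differ from those of blood. You could end up calling cells incapable when they would enucleate elsewhere.

The basal medium itself can limit enucleation, even with 10% plasma. Expect about 20–30% on day 8 in IMDM, but over 50%, with more cells, in human plasma-like medium (HPLM). That evidence comes from one laboratory, and the responsible components are unknown. Split at least three donors between the two bases, matching supplements, density and feeding. In HPLM, 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO suffice. Until you have that comparison, report your rate as specific to IMDM on day 8, and name the base as a likely limitation.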